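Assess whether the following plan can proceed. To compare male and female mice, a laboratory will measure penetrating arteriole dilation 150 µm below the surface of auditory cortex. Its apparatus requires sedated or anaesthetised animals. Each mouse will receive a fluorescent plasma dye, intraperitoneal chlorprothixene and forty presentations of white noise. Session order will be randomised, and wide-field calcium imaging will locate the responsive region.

Model answer: The plan treats the means of restraint as neutral towards the outcome. Giving everyone the same drug balances the groups, but if it removes the response, it also removes any difference in that response.

Here, chlorprothixene may leave both sexes with scarcely any dilation, suggesting falsely that they are alike. The mapping step would raise no alarm, since wide-field neuronal responses can look normal while the arterioles are suppressed. This is not a universal finding across labs, and needs a local check.

The plan should be revised and piloted. Replace chlorprothixene with about 1% isoflurane, identical for both sexes, staying under the roughly 1.5% above which responses reportedly decline. Let the vessels settle after induction, and record long enough to capture the later peak that isoflurane produces. Proceed when trial-averaged dilation is plainly larger than the changes seen with no sound.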